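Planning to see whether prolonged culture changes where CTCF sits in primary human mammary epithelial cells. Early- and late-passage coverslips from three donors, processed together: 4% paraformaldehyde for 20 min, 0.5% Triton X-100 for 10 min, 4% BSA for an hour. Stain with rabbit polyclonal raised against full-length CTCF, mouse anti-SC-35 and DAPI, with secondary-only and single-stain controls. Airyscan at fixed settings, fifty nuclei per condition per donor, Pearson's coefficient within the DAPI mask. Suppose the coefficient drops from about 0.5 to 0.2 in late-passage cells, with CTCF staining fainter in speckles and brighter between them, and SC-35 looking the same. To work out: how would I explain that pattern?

Pearson's coefficient measures how closely the two signals vary together across pixels, so uniform dimming would barely change it. A polyclonal against full-length CTCF normally recognizes several epitopes. Could modifications acquired during culture hide CTCF in speckles? They would have to block most of those epitopes at once, which is unlikely, and masking there would not brighten the surrounding nucleoplasm at fixed settings.

With SC-35 unchanged, the best explanation is that CTCF redistributes from speckles into the intervening nucleoplasm during prolonged culture. The fall from 0.5 to 0.2 reflects weaker association with speckles that remain intact. Report it as paired early and late means for the three donors.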